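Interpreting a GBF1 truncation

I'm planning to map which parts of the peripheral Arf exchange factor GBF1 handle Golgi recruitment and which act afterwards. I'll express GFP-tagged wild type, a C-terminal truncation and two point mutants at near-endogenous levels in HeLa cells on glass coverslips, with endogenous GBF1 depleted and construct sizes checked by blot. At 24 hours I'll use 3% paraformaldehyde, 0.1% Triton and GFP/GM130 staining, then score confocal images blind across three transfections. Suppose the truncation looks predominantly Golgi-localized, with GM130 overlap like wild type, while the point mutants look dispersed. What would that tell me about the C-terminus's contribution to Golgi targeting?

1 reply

Start with what else could put the truncation on the Golgi. GBF1 dimerizes through its N-terminal region, so residual endogenous protein could carry it there. With effective depletion and near-endogenous expression, though, there should be too little partner to account for most of the signal. GFP itself has no particular Golgi affinity, and your blot addresses gross clipping of the fusion.

The dispersed mutants need some care, because losing GBF1 activity can disperse the Golgi itself. Your GM130 channel will distinguish a protein that has left an intact Golgi from one sitting on scattered membranes, so that needs no extra experiment.

What I would dwell on is the preparation. GBF1 cycles rapidly on and off membranes and has a substantial cytosolic pool. Paraformaldehyde doesn't necessarily immobilize all of it, and Triton, while admitting antibodies, can wash out what remains unfixed. A truncation with much weaker recruitment could then look predominantly Golgi-localized because its bound fraction is what survived, though results on this effect differ between labs. GM130 overlap would be especially forgiving, since it describes where the retained signal lies. The mutants offer only partial reassurance, as a dispersed remnant doesn't reveal how much was lost, and a lysate blot measures protein before any extraction. Blind scoring and repeat transfections would reproduce the same bias.

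I would conclude, with good confidence, that the truncated protein can still reach the Golgi, so the deleted region isn't absolutely required. Its contribution to recruitment efficiency would remain open, with selective extraction a plausible risk. Before assigning the C-terminus a purely downstream role, image GFP in living wild-type and truncation cells of similar total brightness and compare the fraction of fluorescence at the Golgi.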